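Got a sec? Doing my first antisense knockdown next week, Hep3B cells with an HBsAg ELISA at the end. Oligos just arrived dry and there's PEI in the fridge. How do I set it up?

Start with a small pilot, and check this week that your cells' 48-hour medium reads well above ELISA background, since Hep3B makes modest amounts of HBsAg.

Spin the oligos down, dissolve to 100 µM in TE (10 µL per nmol), and freeze aliquots. Seed about 60,000 cells per well in 24-well plates. Next day, try 50, 100 and 200 nM oligo in 500 µL. Premix with about 2 µg PEI per µg oligo in 50 µL serum-free medium for 15 minutes.

Run triplicates, including untreated, PEI-only and scrambled controls matched for length, chemistry, dose and PEI ratio. Change the medium after four to six hours, collect at 48 hours, spin out debris and check viability.

Calculate knockdown against the scramble, since branched PEI complexed with plain DNA of about 20 to 40 bases can lower secreted HBsAg regardless of sequence. PEI-only wells and viability checks miss this. If the scramble reads well below untreated, or PEI proves toxic or ineffective, try Lipofectamine 2000 with the same controls.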